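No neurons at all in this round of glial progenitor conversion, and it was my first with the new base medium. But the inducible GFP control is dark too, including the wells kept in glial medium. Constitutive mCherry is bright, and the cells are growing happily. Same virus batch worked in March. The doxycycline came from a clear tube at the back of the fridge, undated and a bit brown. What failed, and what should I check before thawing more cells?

The doxycycline has almost certainly degraded. Dark GFP in glial medium points away from the new base medium, and bright mCherry shows that transduction works.

1. Make fresh doxycycline at 2 mg/ml in water, filter it, and freeze dated, foil-wrapped aliquots at -20 °C.
2. Add 2 µg/ml to your existing GFP wells in both media. Expect fluorescence within 24 to 48 hours.
3. If they stay dark, check that rtTA was included, if it is a separate virus. Then test untouched aliquots of rtTA and GFP virus on HEK293T cells.

Hold off thawing, since fresh doxycycline every two days may still rescue this round. Split the cells if crowded and count from the new induction date. Include an old-medium well, because the new medium remains untested for conversion.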